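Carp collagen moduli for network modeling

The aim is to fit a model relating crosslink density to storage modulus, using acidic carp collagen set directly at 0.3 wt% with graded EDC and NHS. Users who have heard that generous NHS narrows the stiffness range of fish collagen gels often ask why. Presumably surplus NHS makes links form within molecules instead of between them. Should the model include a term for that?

1. Leave that term out, as the mechanism is a guess. In tilapia collagen, NHS:EDC ratios of 0.5 and 1 do give a narrower, less linear response than 0.1, but the cause is unclear.

2. Calibrate at 0.1 with triplicates at 22, 50 and 100 mM EDC. Tilapia spans roughly 150 to 1,500 Pa there, though carp need not match.

3. Retest ratio and collagen concentration if the span is too small to constrain the fit. Otherwise, keep 0.1 and fit the model to your measured carp moduli.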